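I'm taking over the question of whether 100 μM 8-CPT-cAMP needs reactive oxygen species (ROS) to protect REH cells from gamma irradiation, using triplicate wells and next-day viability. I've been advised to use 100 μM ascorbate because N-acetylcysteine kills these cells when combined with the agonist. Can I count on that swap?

Yes, it eliminates the extra killing that would masquerade as lost protection. My unirradiated ascorbate-plus-agonist wells will serve as the toxicity control and baseline. Ascorbate also lowers peroxide-induced ROS, but whether it lowers the ROS from my treatment remains open. I'll therefore make the swap and read CellROX Green two hours after irradiation, with 25 μM hydrogen peroxide for 30 minutes as my positive control. If ascorbate lowers the signal, I'll interpret the protection data. Otherwise, I'll find another compatible scavenger.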